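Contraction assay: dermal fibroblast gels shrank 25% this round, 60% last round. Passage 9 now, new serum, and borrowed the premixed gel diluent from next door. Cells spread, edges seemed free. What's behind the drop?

My best bet is the new serum, since it drives contraction and lots vary widely. Next is the borrowed diluent: one made for another collagen stock can change pH, salt or final collagen concentration. Passage 9 is less likely, unless the cells have enlarged or slowed down.

Run old versus new serum against your own versus borrowed diluent, in triplicate from one cell suspension, adding an earlier passage if available. Match cell counts and collagen concentration, check for pH near 7.4, and measure areas at 0, 24 and 48 hours. Swirl to confirm that gels float, since free edges can hide a stuck base.

Keep whichever change restores contraction. If the old serum is gone, screen other lots, with 5 ng/mL TGF-beta1 as a positive control, and reserve the best.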